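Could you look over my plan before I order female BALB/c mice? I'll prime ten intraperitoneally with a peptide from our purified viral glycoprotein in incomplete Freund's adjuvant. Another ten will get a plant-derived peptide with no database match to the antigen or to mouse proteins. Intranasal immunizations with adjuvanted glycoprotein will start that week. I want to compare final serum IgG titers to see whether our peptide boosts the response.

Your only reference group also receives a peptide. At least one unrelated peptide, despite lacking such homology, lowers titers about threefold in this setting, making an ineffective test peptide look like a booster. Nobody knows how many controls do this.

Add mice primed with adjuvant alone and take them through every glycoprotein immunization. Compare final log titers by ANOVA, with confidence intervals for each peptide against that group, and report any suppression by the plant peptide. Claim a boost only if your peptide exceeds both adjuvant alone and the plant peptide.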